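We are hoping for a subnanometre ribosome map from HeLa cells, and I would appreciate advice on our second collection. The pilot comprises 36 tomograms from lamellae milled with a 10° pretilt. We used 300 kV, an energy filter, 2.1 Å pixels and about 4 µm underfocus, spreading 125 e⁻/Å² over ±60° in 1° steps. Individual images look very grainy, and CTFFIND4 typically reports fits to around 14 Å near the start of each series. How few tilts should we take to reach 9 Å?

A fit limit like yours arises when CTFFIND4 matches a model to the Thon rings in an image's power spectrum and reports where agreement fades. Each depth in a lamella contributes rings at a slightly different defocus, which plausibly smears the outer ones in thick material. More electrons cannot undo such smearing. From about 1 to 9 e⁻/Å², expect untilted images to earn better scores while their fit limits stay about the same. Taking fewer tilts is therefore unlikely to get you to 9 Å, and I would try thinner lamellae.

First, pull out the image from each series in which the stage cancels your 10° pretilt. Note both its score and its fit limit, keeping them distinct.

Second, view each tomogram from the side and measure the local thickness. Plot the fit limits against these values. At your low exposure the points will scatter widely, so use the overall trend.

Third, take the thickness corresponding to 9 Å as your milling target, and favour areas that thin when placing acquisitions. If the plot is inconclusive, begin with a ceiling near 180 nm, which is sensible for averaging but is no proven CTF cutoff.

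Fourth, move to 3° steps for the sake of the final map. The image count is 120/increment + 1, giving 41 images at about 3 e⁻/Å² each. Patch-tracking residuals may rise somewhat, but ribosome picking should hold up, and per-particle refinement appears to profit from the stronger images. At 5° and beyond, picking suffers.

Finally, check the second collection for both reduced thickness and extended fits. Because the dose will also have changed, assess its effect only among old and new areas of similar thickness. A better score alone does not show success.

This advice rests on correlations from limited material and may not cover high tilts, so your pilot plot is your best forecast.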